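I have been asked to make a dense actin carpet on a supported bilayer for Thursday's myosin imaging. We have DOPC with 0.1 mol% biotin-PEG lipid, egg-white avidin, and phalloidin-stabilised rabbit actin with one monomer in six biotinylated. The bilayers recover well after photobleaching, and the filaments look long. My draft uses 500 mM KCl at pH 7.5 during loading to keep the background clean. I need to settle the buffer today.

I should load at 50 mM KCl. Positive avidin draws negative actin close enough for biotin to bind, so screening that attraction with my draft buffer risks a sparse carpet. High salt suits acidic native streptavidin, which repels actin, while neutravidin works at either extreme.

I will test specificity separately by loading a second chamber whose avidin is blocked with free biotin. If it retains many filaments, I will switch to neutravidin. These pairings rest on qualitative evidence, so using 500 mM would first require a short salt series with blocked controls.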